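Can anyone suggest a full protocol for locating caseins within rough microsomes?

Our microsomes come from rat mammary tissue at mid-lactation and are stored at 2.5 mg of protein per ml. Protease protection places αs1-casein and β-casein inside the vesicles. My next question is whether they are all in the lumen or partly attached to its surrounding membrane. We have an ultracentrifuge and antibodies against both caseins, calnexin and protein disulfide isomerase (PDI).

**Best answer:** The extraction buffer matters most, because it has to disperse the caseins as well as open the vesicles. Standard pH 11.2 carbonate leaves some β-casein and soluble PDI behind, even when reinforced with saponin, DTT and 1 M KCl. Part of that remainder floats, so a gradient will not save you from a false assignment.

Keep everything at 4°C and include protease inhibitors.

1. Bring 40 µl of your stock (100 µg) to 250 µl in micelle-dissociating buffer. This is 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. Prepare an unpermeabilised control alongside it.
2. Leave for 30 minutes, then spin for one hour at 110,000 g. Save the supernatant.
3. Give the pellet a 15-minute wash in 10 mM HEPES pH 7.4 and repeat the spin.
4. Take it up in 0.5 ml of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA.
5. Mix with 1.5 ml of 80% sucrose in the step 4 buffer, giving 60%. Layer on 2 ml of 40% and then 0.5 ml of 10% sucrose. Ordinary 5–40% gradients float these membranes poorly.
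6. Spin for 15 hours at 35,000 g. Remove 1 ml fractions from the top, where the first three hold the membranes.
7. Probe the saved supernatant, every fraction and the pellet with all four antibodies.

Look for floating calnexin and virtually complete release of PDI. Lingering PDI means extraction was incomplete. You should find no detectable β-casein in the gradient, but some floating αs1-casein. Resist adding more Tween 20, since 1% strips off part of the bound αs1-casein.

The case for this buffer is qualitative, so run a carbonate aliquot if you want to see the difference yourself. Finally, a released protein could still bind weakly in vivo, and a retained one could be held by either lipid or another protein.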